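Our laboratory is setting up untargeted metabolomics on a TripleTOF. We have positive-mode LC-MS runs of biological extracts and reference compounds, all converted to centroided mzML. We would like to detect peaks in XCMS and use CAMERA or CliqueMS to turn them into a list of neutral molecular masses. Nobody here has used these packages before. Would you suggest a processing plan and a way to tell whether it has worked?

Make `prefilter = c(0, 0)` your starting point, and measure success by whether known compounds retain their adducts and fragments. Finding their protonated ions is too easy a test. Those usually pass the default requirement of three scans at 100 or more, whereas most weaker companions can fail it on your kind of data. Both annotation packages need a related pair, so perhaps half of your detected compounds could end up without a mass.

1. Select reference compounds of varied abundance and retention, including some near the solvent front. Write down each companion ion that you can see co-eluting in the raw files.
2. Detect peaks using `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Fit the width range to your chromatography, and budget for a slower run and a much larger table.
3. Explore the prefilter and `snthresh` together, settling on the tightest combination that loses none of your recorded ions. The prefilter operates first, so an automatic optimizer that ignores it cannot repair the loss. Fine adjustment of ppm and width usually offers less.
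4. In CAMERA, form retention groups with `groupFWHM`. Try annotation both with and without `groupCorr`, easing the cutoff if genuine partners with slightly shifted peaks become separated.
5. Tally the correct masses, and sort failures into detection, grouping and adduct-rule problems.
6. Treat leftover features as provisional [M+H]+ ions. You can also use findMAIN or mzAdan, which work with single ions at the price of extra candidates.
7. Verify assignments by superimposing ion chromatograms and reviewing mass errors. Neighboring compounds can imitate fragments, and [M+Ca-H]+ is only about 9 mDa lighter than [M+K]+.

These recommendations have not been widely tested, and centroiding software affects the intensity scale. Run a few files with the default too, and see which companions vanish.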